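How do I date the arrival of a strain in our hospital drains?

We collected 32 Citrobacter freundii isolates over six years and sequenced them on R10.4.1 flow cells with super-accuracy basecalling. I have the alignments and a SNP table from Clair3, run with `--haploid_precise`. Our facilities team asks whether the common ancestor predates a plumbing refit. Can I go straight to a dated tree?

Rebuild the table first, because missing mutations can distort the date. That option silently discards real SNPs that Clair3 mislabels as heterozygous. Recounting its own sites misses those dropped in every carrier, while accepting all heterozygous calls adds more errors than it removes.

Run BCFtools on the same alignments, filter each caller separately, and pool their sites. Recount these in every isolate, assigning N unless both strands show a clear majority. Evidence for this repair is limited, so check some isolates with Illumina. Then test for temporal signal and date the tree.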